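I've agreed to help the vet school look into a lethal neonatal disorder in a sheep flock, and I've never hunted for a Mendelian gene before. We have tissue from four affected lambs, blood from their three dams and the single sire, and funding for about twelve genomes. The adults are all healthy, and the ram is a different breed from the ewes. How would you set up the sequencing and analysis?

I would sequence all eight animals at about 30x, using PCR-free, 150 bp paired-end libraries. My leading hypothesis is a dominant mutation for which the ram is germline mosaic, because different breeds are less likely to share a recessive lethal. Spend the remaining budget on his semen at 60x and two healthy offspring. First, get the lambs' sexes, flock records and necropsy findings, and have the vets exclude infectious, toxic and nutritional causes.

Align to the current Rambouillet reference with BWA-MEM, call jointly with GATK, confirm parentage and annotate with VEP. Look for heterozygous variants shared by all four lambs but absent from the dams, healthy offspring and public sheep genomes. Allow a few supporting reads in the ram, since strict de novo filters can discard mosaic variants.

Run recessive models too, looking for shared homozygosity and compound heterozygosity, allowing different maternal alleles. These become likelier if the breeds share ancestry. List compound-heterozygous pairs from the lambs first, and check the parents' reads before rejecting one on inheritance, since a missed parental call can hide a true pair. If all cases are male and the dams related, examine the X chromosome. If nothing emerges, check structural variants and read depth, as a balanced translocation in the ram could produce unbalanced lambs.

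Confirm your candidate across the flock, and use droplet digital PCR on semen to estimate recurrence risk. Collect semen and siblings' ear punches now, before anyone is sold or culled.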